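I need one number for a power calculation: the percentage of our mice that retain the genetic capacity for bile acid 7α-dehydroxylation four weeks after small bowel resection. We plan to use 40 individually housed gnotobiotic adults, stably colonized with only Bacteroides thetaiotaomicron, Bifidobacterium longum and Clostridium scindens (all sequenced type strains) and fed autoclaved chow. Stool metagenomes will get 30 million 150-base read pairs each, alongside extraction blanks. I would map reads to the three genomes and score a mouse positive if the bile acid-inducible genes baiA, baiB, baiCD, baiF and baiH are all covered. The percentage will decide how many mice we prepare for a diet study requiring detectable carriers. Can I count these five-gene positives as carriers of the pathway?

A mouse that retains the pathway should yield reads across all five genes. Could a mouse without it do the same? In a conventional gut, related genes scattered among different organisms might add up to an apparent pathway that none possesses. Here I have only three sequenced strains, and the C. scindens type strain has the complete, functional pathway. The other two may encode related dehydrogenases, but they lack the bai operon, and 150-base pairs mapped against all three genomes should not be misassigned across five genes.

My panel omits required genes, notably baiE. However, the five markers identify a known genome that also carries those genes. A false positive would need a mutant that kept all five, lost another essential step and displaced the intact strain. That is a remote route to shifting a percentage across separately housed mice within weeks. Contamination is a more direct route, and the extraction blanks address it.

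Could I miss carriers if resection depletes C. scindens? Thirty million pairs provide 9 Gb. With a genome near 4 Mb, I expect about 20-fold coverage at 1% of reads and twofold at 0.1%. Well below that I would start missing genes, but the diet study needs detectable carriers, so excluding those mice suits the purpose. The genes also won't prove that secondary bile acids are being made, but I am only claiming genetic capacity.

Individual housing prevents cage mates from reseeding one another, so I can treat the 40 mice as independent. That gives a 95% interval of about 15 percentage points either way at worst, which is usable for planning animal numbers.

In this defined community, I can count five-gene positives as carriers, and I'll go ahead as planned.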